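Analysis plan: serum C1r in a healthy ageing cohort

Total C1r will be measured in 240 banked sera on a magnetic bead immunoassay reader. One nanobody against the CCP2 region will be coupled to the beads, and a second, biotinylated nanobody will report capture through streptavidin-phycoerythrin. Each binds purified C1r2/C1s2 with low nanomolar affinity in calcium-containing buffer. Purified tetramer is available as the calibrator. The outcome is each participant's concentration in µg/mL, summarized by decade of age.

All samples will be assayed in 5 mM EDTA. Nearly all serum C1r is assembled with C1s and C1q into calcium-dependent C1, which probably conceals the nanobody epitopes whether capture occurs on a bead or in a well. The affinity measurements do not address this risk, since they omit C1q and involve one binder at a time. We will not rely on dilution to release C1r, because detection can fail at 1:100 even without added calcium.

Sample handling will proceed as follows.

1. The diluent will be PBS, 0.05% Tween-20 and 0.5% BSA, containing 1 mL of 0.5 M EDTA per 100 mL and no added calcium.
2. Sera will be diluted 1:100, then serially in that diluent to reach the calibration range.
3. The calibrator will receive the same diluent, with C1r mass calculated as tetramer mass × 0.52.
4. Capture will initially run for two hours at 37 °C, followed by washing and detection.
5. Interpolated concentrations will be multiplied by the total dilution before being summarized by age.

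Support for this treatment is limited to detection with one nanobody pair on plates, so the bead assay must pass validation before cohort samples are thawed. Serum and purified C1r will each be tested with and without EDTA, and a gain in serum alone will be interpreted as unmasking. Immediate loading will be compared with an hour in EDTA at 4 °C, and that hold will be adopted only if it helps.

Acceptance will require agreement between treated serum and matched EDTA plasma, no further gain with additional EDTA, and consistent corrected values across dilutions. C1r-depleted serum and purified C1s must read near blank. Spike recovery will not suffice, since added C1r may be visible while endogenous protein remains concealed. Aliquots reserved for C1 activity will receive no EDTA.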